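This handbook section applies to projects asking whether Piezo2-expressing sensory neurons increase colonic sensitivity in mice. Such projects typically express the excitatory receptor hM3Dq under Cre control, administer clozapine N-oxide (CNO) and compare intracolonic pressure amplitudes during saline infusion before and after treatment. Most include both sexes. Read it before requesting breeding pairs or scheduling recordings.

1. Choose Piezo2-Cre animals with no hM3Dq allele. Lineage-wide expression makes CNO doses that males tolerate dangerous or fatal to females, and neither reduced doses nor intrathecal injection has offered a usable window.
2. Add about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry to 20 µL of saline. Inject four colonic muscle sites across 1 cm, about 3 cm from the anus, avoiding lumen and vessels. This restricts the receptor to colonic afferents.
3. Wait two months so that expression can develop.
4. Measure baseline, administer 2 mg/kg CNO intraperitoneally and remeasure within one to two hours. Monitor breathing and pilot the timing, because the evidence comes from one laboratory and the window from transgenic males.
5. Verify labeling in the T13–L2 and L6 ganglia, with none in L4, to establish correct targeting.
6. Run male positive controls, because females may not become hypersensitive even when expression is good. Do not raise the dose for that reason alone.
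7. Report each sex and the sex-by-treatment interaction, since significance in only one sex does not establish a difference.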